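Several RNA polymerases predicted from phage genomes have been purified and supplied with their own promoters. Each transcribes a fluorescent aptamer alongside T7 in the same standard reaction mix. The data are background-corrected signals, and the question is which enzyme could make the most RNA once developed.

Signal is proportional to peak yield times the fraction retained at the assay pH. Standard mix suits T7, so

observed ratio ≈ peak-yield ratio × candidate's retained fraction.

For an enzyme peaking sharply near pH 6.5, that fraction can be roughly a sixth to a half, and may remain low at 7.0. One condition cannot separate the two factors. Hence screen everything at 6.5 in MES and 7.5 in HEPES before eliminating anything. Read in one neutral dye buffer and divide each candidate's best signal by T7's best. Evidence is scant, so let this comparison identify which enzymes benefit.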